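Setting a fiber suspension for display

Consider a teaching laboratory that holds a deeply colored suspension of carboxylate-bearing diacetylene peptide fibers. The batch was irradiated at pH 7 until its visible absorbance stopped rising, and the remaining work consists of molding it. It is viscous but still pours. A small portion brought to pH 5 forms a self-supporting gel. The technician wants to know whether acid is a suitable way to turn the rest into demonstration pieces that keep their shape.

Acid gelation is appropriate here. Protonating the carboxylates reduces repulsion between fibers and lets them associate into a network.

Lowering the pH calls for caution when the diacetylenes have yet to react. Their polymerization appears to depend on a specific packing geometry, and a firm acidic gel can yield less polymer than a neutral liquid. For unreacted material, one therefore starts near pH 7 and selects conditions by the absorbance that develops under ultraviolet light. In this batch, however, irradiation is already finished. The covalent backbone has formed, mild acid will not undo it, and no later step depends on monomer alignment.

Proceed in the ordinary way. Transfer the suspension to molds, lower the pH gradually and evenly to about 5, and leave it undisturbed until set. Judge the pieces by whether they hold their shape, or by storage modulus if a number is required. If they slump, adjust the acid or the fiber concentration on that basis. There is no need to screen polymerization again.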